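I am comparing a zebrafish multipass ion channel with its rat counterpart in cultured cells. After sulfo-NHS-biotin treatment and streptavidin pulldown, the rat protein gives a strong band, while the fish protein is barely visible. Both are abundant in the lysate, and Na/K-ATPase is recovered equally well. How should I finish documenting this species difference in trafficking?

Test whether a known surface-localized version of the fish channel labels well above an ER-retained version, and inspect its predicted structure for exposed extracellular lysines. Buried, membrane-adjacent or salt-bridged lysines may leave a surface protein nearly undetectable, however well its rat ortholog labels. If you cannot establish labeling, coexpress a plasma membrane marker and take confocal sections. Using fixed thresholds, divide marker intensity in double-positive pixels by all above-threshold marker intensity. Confirm by blotting isolated plasma membranes alongside the retained control. Claim a trafficking difference only if both measurements support it.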